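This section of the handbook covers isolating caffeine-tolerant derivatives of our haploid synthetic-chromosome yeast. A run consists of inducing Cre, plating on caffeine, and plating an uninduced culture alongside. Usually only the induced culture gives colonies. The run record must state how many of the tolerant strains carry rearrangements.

1. Use the strain whose reporter Cre inverts from Ura+ to Leu+, because this records activity heritably.
2. Omit leucine from the caffeine plates. Otherwise, cells that escaped recombination may supply most colonies, despite an empty uninduced plate.
3. Check random colonies by PCR across loxPsym sites, because switching does not prove rearrangement. Call the positive fraction p.
4. Sequence several negatives, because PCR misses changes. Call their rearranged fraction q.
5. Record p + (1 − p)q with counts and uncertainty, since samples are small. List untested colonies as candidates.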